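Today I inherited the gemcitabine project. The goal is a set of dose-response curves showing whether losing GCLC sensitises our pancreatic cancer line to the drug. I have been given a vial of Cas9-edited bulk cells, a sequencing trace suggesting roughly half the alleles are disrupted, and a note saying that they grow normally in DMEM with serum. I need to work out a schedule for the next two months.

Curves need real null clones, and those will lose their neighbours' support when I sort them. My first thought is ferrostatin-1, but these knockouts die mostly by apoptosis, so it is unlikely to suffice. Nor can I count on glutathione ethyl ester to replenish them.

I will therefore use 3 mM reduced glutathione, freshly dissolved in water at 0.92 mg per mL of medium, together with 100 µM β-mercaptoethanol, a 1:550 dilution of 55 mM stock. I must not drop the second ingredient after a good four-day pilot, because glutathione alone yields hardly any colonies.

Both stay in from sorting onward. I will keep the stragglers and verify them by sequencing and immunoblot. Parental cells get identical medium during dosing, and I will report it, since thiols could affect drug response.

Other labs' findings are mixed, so I will check colonies at days 10 and 17 and run a 96-hour withdrawal. If BODIPY C11 oxidation rises and 10 µM vitamin E rescues, I will add ferroptosis protection.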